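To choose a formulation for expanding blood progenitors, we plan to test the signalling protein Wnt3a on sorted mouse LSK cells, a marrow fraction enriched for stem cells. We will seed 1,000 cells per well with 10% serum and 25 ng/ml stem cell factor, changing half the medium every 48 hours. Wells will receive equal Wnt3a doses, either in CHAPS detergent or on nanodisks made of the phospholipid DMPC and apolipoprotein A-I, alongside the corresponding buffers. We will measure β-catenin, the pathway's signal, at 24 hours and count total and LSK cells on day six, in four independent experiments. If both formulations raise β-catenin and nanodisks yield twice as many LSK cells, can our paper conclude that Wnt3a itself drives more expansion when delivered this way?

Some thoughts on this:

CHAPS can damage membranes, so a twofold advantage for nanodisks might reflect harm in the detergent wells. The matching buffer should expose that by showing poor growth without Wnt3a, which makes this concern manageable. Chance is also a modest worry, since 1,000 cells per well limits seeding variation and four independent experiments can show whether a doubling is consistent.

The nanodisk buffer, however, does not contain the carrier. Disks of DMPC and apolipoprotein A-I are essentially reconstituted high-density lipoprotein. They accept cholesterol from cell membranes and exchange phospholipids with them, and blood progenitors are sensitive to membrane cholesterol because it influences growth factor signalling. The disks could therefore change proliferation, survival or retention of the LSK phenotype with no help from Wnt3a. Serum already supplies lipoproteins, but these are loaded with cholesterol, whereas fresh disks are avid acceptors, so ten percent serum cannot be assumed to mask the effect. Over six days, a doubling needs only one extra division, or about twelve percent more net growth per day.

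The β-catenin measurement does not resolve this. A rise at 24 hours shows that both preparations contain active Wnt3a, but it does not show that the pathway caused the difference five days later. Nanodisks might preserve Wnt3a activity between feeds, or they might act on the cells independently, and both explanations predict the proposed result. Total cell counts help distinguish overall growth from a shift in phenotype, but cannot identify the responsible ingredient.

The paper could conclude that the nanodisk formulation yields more LSK cells, but could not yet credit Wnt3a itself. That limit is certain, and an independent carrier effect is a real risk of unknown size. Add empty nanodisks, matched for lipid and apolipoprotein and replenished on the same schedule, to all four experiments. The stronger claim becomes reasonable if loaded disks outperform empty disks by clearly more than Wnt3a in CHAPS outperforms its own buffer.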